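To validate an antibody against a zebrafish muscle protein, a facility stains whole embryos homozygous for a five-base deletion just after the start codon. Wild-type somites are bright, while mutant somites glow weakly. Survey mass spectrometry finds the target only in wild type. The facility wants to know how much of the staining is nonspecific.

Brightness is background plus target signal, so wild type gives W = N + S. An early frameshift can permit downstream initiation at levels that survey spectrometry misses, so mutants give M = N + fS. Their glow may therefore be specific.

Measure the background N by staining, alongside both, an independent gene deletion with a verified locus and no transcript. With unsaturated means, the surviving fraction is f = (M − N)/(W − N). Evidence limited to one mammalian protein suggests up to roughly 0.1. Call the glow nonspecific only if M matches N across replicates.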